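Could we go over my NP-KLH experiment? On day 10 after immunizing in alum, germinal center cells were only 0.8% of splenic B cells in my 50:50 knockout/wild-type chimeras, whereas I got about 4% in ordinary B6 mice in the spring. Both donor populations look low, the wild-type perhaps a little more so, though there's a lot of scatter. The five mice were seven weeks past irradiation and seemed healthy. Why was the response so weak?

My best bet is incomplete immune recovery. At seven weeks, B cells are usually back but CD4 T cells can still lag, even in healthy mice. With both donor populations low, I'd look at shared causes in this order.

1. T cell help was limiting. Check absolute CD4, Tfh and mature follicular B cell numbers against an unirradiated mouse, and wait 10 to 12 weeks next time, with a bleed before immunizing.
2. The immunization was weaker. The spring mice don't control for this batch, so check the antigen lot, NP ratio and alum. A usual dose is 50 to 100 micrograms intraperitoneally, mixed 1:1 with alum for 30 minutes and resuspended before each injection.
3. Knockout cells are dampening the whole response. Half the marrow is knockout, so its B cells, T cells or myeloid cells could affect wild-type neighbors. The slightly lower wild-type response isn't evidence for that with five scattered mice.

Next time, immunize your mixed chimeras, wild-type/wild-type chimeras and ordinary B6 together, ideally six to eight each. If both chimera groups are low, blame reconstitution. If all three are low, replace the immunogen. If only the knockout mix is low, pursue the biology.

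Meanwhile, compare each donor's germinal center share with its follicular share within each mouse, which can still reveal a large competitive difference, though not which population changed.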